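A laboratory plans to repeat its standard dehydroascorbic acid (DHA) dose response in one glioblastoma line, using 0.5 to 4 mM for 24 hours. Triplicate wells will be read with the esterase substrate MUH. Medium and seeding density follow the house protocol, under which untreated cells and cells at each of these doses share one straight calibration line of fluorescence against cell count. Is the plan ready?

Cell number is being estimated from the activity of treated cells. Such estimates fail if treatment changes the output per cell, since the instrument sees only the total. DHA can produce a misleading total in glioblastoma: MUH may hardly move while sulforhodamine B protein staining drops by up to half, even where the assays agree for ascorbate. Extra esterase activity in the remaining cells is one unproven explanation.

For a deficit to be hidden, however, treated wells must give more fluorescence per cell than controls. Here they lie on the same calibration line, for the very compound, doses and cells to be used. MUH alone is therefore reasonable.

Proceed with 100 µg/mL MUH in medium free of serum and phenol red, for up to an hour at 37 °C. Read the fluorescence and report 100 × (treated − blank) / (untreated − blank).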